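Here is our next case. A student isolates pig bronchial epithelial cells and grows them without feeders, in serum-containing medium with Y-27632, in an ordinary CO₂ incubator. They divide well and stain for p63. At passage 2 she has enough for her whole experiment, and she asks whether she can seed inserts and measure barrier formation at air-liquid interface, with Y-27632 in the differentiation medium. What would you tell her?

You may remember that prolonged expansion at ambient oxygen leaves these cells looking well but, by around passage 30, rarely able to hold together during differentiation. That is why we run long expansions at 2% O₂. Now look at her passage number. At passage 2, with the inhibitor present, expansion oxygen makes little difference. So tell her to go ahead with the cells she has. She should seed her inserts, airlift at confluence, differentiate in her usual incubator with Y-27632, and follow resistance as she normally would.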